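**Handout: samples have histories**

Poor RNA scores from stored seeds might persuade you that the seeds are dying. In fact, seeds brought out of dormancy by months of dry warmth can score badly and still all germinate. Storage probably injures their RNA, and the mark remains after soaking. More generally, giving organisms a standard treatment today does not undo yesterday's conditions.

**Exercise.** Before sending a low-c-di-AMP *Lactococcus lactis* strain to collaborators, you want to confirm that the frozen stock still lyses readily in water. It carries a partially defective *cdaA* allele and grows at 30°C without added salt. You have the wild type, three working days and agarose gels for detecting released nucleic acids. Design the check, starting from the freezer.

**Solution.** Between freezer and test lies a growth period that nobody has specified, and its effects can persist. The broth stands where seed storage stood, and washing, like soaking, fails to erase its influence. The direction differs, however: these bacteria can look misleadingly sound. Glucose-M17, heart infusion or added NaCl can stabilise them, probably by affecting turgor, so you might discard a good stock as a revertant.

Revive both strains in glucose-M17, but finish in unsalted glucose-yeast extract broth to make the defect visible. Per litre, use 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4. Inoculate at 1:100, harvest at OD600 0.5, wash, and shock with water. The mutant should give stronger bands than the wild type. Use salted broth (0.05–0.2 M NaCl) only to confirm rescue.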